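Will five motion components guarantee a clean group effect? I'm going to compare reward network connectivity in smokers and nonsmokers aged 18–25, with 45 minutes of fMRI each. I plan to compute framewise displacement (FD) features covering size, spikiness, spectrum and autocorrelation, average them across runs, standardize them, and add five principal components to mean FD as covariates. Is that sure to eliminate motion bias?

No. In young adults, five components do capture nearly all the variance in those features, whereas magnitude alone captures roughly half. But describing motion better hasn't been shown to remove more connectivity bias, and you could subtract real differences related to smoking.

Keep your plan and use it as a sensitivity analysis. Test whether smokers differ on the components and whether the components predict connectivity beyond mean FD. Present the smoking effect with and without them. If neither link appears and the estimate barely moves, go with mean FD.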